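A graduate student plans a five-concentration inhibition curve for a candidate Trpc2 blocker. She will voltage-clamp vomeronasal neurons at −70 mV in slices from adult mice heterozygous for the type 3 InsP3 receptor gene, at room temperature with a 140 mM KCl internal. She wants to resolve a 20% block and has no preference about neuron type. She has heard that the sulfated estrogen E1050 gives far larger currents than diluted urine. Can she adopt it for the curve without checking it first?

Question 1. Can she rely on what she has heard?

She can rely on the size. Under her conditions, 1:100 urine evokes about 3 pA, so a 20% block removes less than 1 pA. In responsive apical neurons, 10 nM E1050 evokes several hundred picoamperes. The gap is unexplained, but it is roughly 200-fold, and E1050 is the stimulus to use for a large current.

The curve still calls for a short check. A current that faded with repetition would imitate block, and responsive cells could be harder to come by than urine responders, which are about 40% of neurons.

Question 2. What should the check consist of?

She should hold apical neurons at −70 mV in her own internal, apply vehicle, and then give about five focal pulses of 10 nM E1050. Pulses of 5 s, spaced 4 min apart, are a sensible opening choice. She should record the fraction of cells responding, the amplitude, any rundown, and the trial-to-trial coefficient of variation (CV).

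With no drift and n independent pulses per condition, the standard error of a small block is about CV × √(2/n). She needs that below about 0.07. If the CV were 0.10, for example, five pulses per condition would give 0.063, which is just enough.

Question 3. What does she do with the outcome?

If responders are easy enough to find and stay large, she should try the blocker against E1050. Cells differ by hundreds of picoamperes, so each must serve as its own control. She calculates 1 − I(drug)/I(control), confirms recovery on washout, and plots block against concentration.

If responders are too rare or they fade, it is worth trying averaged urine responses at −100 mV, where those currents are about five times larger. Her next session should be the E1050 pulse series, with the blocker added only once the control holds steady.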